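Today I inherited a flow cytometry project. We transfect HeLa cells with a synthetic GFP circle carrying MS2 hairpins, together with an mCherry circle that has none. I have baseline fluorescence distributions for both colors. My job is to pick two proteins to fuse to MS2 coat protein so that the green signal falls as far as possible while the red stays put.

The usual approach is to pick circle-decay factors and exclude anything that works on caps or tails, but that discards very strong repressors. I will fuse CNOT7 and DCP1A. Tethered, each can lower a synthetic circle's output by over 90%, whereas YTHDF2 manages roughly 40% on plasmid-derived circles. Catalysis predicts little, since inactive CNOT7 represses and DCP2 apparently does not. These expectations rest on limited luciferase evidence, so I will measure background-subtracted GFP/mCherry with each fusion, divide by the ratio with a neutral coat protein fusion, and choose by that number.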